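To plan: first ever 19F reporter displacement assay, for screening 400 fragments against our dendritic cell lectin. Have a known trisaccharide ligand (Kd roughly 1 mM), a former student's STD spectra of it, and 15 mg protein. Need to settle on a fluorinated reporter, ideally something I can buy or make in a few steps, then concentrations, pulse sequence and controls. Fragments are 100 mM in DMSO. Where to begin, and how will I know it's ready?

Begin with the sugar that dominates those STD spectra, and check that it binds alone, since a silent neighbour can make essential contacts through hydroxyls or unresolved protons. Compare its methyl glycoside, the trisaccharide and, if available, a linkage isomer by STD at 2 mM.

If the glycoside binds, try a fluorinated version of that sugar. For a mannose or fucose binder, I'd buy 2-deoxy-2-fluorofucose and make N-trifluoroacetylmannosamine, one step from mannosamine. The latter gives more signal, though both give anomeric mixtures. If the glycoside or both reporters fail, trifluoroacetylate an amino-linked version of your trisaccharide, or of a disaccharide fragment that still binds.

- Start with 100 µM reporter and 10 µM binding sites in Tris or HEPES saline, with 10% D2O and 50 µM trifluoroacetate as reference. For a C-type lectin, add 5 mM calcium chloride and avoid phosphate.
- Measure R2 by CPMG, with proton decoupling for the fluorofucose. Adjust protein until R2 at least doubles, then screen with one short delay and one that halves the signal relative to free reporter.
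- Screen 80 pools of five at 0.5 mM each, matching the 2.5% DMSO in all controls. At 160 µL per 3 mm tube, that uses about 5 mg of a 40 kDa subunit.
- Include reporter alone, reporter with protein, and displacement by 10 mM trisaccharide. Excess EDTA tests calcium dependence.

It's ready when a trisaccharide titration returns a Ki near 1 mM, replicate controls give Z′ above 0.5, and samples remain stable for the length of the queue.

Retest hits singly, without protein and with extra calcium, because chelators can look like convincing competitors.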